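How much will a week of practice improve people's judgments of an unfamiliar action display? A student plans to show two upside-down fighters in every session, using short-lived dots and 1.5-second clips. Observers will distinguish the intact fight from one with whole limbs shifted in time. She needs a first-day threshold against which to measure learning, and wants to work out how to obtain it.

A scrambled joint follows its recorded path at a shifted time, so position x(t) becomes x(t + d). Sharing d within a limb preserves its internal motion. With these fighters, that yields no detectable inversion cost, whereas separate joint offsets yield a roughly twofold one.

The difference arises upright, however, and inverted thresholds are about equal under both schemes. Since she shows only inverted figures and compares no orientations, either serves. Widening the spread of d makes discrimination easier, so she should keep whole-limb shifts and take the spread giving 75 percent correct as her baseline.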